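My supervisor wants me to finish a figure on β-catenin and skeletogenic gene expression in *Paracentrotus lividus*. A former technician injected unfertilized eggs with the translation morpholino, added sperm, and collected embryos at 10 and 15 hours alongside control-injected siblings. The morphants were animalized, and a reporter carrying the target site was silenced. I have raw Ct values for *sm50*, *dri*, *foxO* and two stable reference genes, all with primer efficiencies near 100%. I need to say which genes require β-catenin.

A knockdown like this can mislead when the block starts after fertilization. The zygote quickly makes β-catenin that a morpholino cannot touch, and about 20 minutes' worth will switch on skeletogenic genes at close to normal qPCR levels. Dependent genes then look independent, however animalized the embryos appear.

These samples came from eggs injected while still unfertilized, so the morpholino was present for that opening burst. The silent reporter supports its effectiveness. Timing gives me nothing to correct, and a standard comparison with the siblings will answer the question.

For each sample, I will subtract the mean reference Ct from the target Ct to get ΔCt. Subtracting the matched control's ΔCt gives ΔΔCt, and relative expression is 2^(−ΔΔCt). I will plot each biological replicate, keeping the two collection times separate. A consistent fall of more than twofold will count as evidence that the gene requires β-catenin, directly or indirectly. I expect that for all three, and I will write the legend once I have the numbers.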